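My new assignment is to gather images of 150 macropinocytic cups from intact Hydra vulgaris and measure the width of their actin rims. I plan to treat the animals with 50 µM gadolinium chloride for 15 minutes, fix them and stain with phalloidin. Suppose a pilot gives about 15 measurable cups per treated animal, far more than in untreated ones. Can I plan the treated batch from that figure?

These counts come from catching cups that are present at the moment of fixation, and 15 minutes in 50 µM gadolinium does enrich them in intact Hydra. I would worry if I were using them to predict dextran-labeled vesicles, which need not increase along with cups. But I am measuring the rims of the cups themselves, so the pilot counts exactly what I need, whatever those cups would have done next. Dividing 150 by 15 gives ten animals. I will treat ten, plus a few spares for mounting losses, and go ahead.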